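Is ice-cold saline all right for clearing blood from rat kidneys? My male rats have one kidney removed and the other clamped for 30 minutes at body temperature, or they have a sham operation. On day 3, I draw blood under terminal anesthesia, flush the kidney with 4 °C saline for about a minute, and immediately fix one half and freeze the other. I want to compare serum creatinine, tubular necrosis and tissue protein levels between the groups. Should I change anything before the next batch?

Yes, cold saline is fine for this, and you can keep your protocol.

The situation to worry about is a kidney that is filled with saline, sits without blood flow, and is then reperfused in a living rat. Even with only 30 minutes of ischemia, that can produce worse and more persistent injury than the mild damage from warm clamping. Saline is about as harmful at 15 °C as at 4 °C, so those experiments call for a preservation solution at 4 °C.

Your flush comes at harvest. The kidney spent its ischemic period full of blood, the serum is collected before any saline goes in, and the tissue is fixed or frozen at once. The rinse cannot alter that creatinine value or cause days of necrosis. Carry on as follows.

1. Draw the blood first and separate the serum for creatinine and urea.
2. Flush gently until the kidney is pale, using the same volume, pressure and duration for shams and clamped animals. Excessive pressure can distort the tissue.
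3. Cut the kidney promptly, put one half in fixative, and snap-freeze the other. Keep the delay short and consistent.
4. Have someone score tubular necrosis on coded slides.
5. Sample the same region of every kidney for protein work. If you blot for ezrin, normalize to a non-cytoskeletal protein such as protein disulfide isomerase, since cold may disturb actin and tubulin.
6. Compare clamped animals with shams using two-sided tests, and interpret differences as effects of ischemia and reperfusion. Expect modest injury that is already improving by day 3.

The evidence on saline flush injury is limited, and not every lab sees the same thing. You can check your own rinse by leaving a few sham kidneys unflushed at harvest and confirming that their tubules look as healthy as those in the flushed shams.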